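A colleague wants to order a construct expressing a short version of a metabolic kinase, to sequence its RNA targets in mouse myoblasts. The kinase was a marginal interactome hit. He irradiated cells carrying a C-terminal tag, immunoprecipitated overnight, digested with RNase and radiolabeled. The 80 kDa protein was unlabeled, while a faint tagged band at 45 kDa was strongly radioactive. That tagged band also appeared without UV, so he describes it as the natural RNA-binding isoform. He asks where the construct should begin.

The order should wait until he knows that myoblasts contain the short form. He was right to take an off-size band seriously, since a marginal hit can bind through a minor species, though the evidence for that pattern is slim. However, the no-UV lane shows only that irradiation did not create the band. Both samples spent the night in lysate, where a protease could have released a fragment carrying most of the label.

The priority is therefore to test cleavage. He should sample one lysate immediately and after increasing incubation times, with and without protease inhibitors. A band that builds up, or that inhibitors suppress, implicates the extract. He should also tag the N terminus. Losing the band would fit cleavage, although a true isoform lacking that end would behave similarly, so the time course carries more weight.

Next he should repeat the labeling with 1 M NaCl washes, running inputs and pulldowns from irradiated, unirradiated and untagged cells beside a known binder. He should image the full membrane, probe it for the tag at short and long exposures, and pair up the bands at all sizes. Matched signals must be absent from untagged cells. Any tag band that requires UV calls for an RNase titration, and unmatched label may be a partner's.

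Each form then gets its own score, which is radioactivity minus background, divided by its unsaturated tag signal. Its abundance should come from the input, because the beads may favor it. If some condition improves the kinase's capture, the short form and its label should rise together there.

Nor has he shown that the 80 kDa protein fails to bind. Cutting might merely expose crosslinked RNA to the labeling enzyme.

If cleavage after lysis is excluded, denaturing repurification and mass spectrometry can identify the species and guide the construct's boundaries. If the band arises in the extract, he should pursue targets with the full-length protein.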